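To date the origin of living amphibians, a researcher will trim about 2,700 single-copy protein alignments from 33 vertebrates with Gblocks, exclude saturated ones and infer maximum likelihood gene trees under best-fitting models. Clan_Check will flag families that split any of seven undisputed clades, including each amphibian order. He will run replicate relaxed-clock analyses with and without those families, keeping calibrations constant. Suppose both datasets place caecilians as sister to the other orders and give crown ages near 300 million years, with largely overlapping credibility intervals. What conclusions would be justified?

If replicate runs agreed and 300 million years were nevertheless wrong, the cause would most likely be something both analyses share. Calibrations are the leading candidate. Sequences constrain the product of rate and time, so absolute ages depend on the fossil bounds and clock model however many genes are added. Holding these constant is right for testing the filter, but cannot reveal an error in them. Substantial prior influence is plausible at this depth, and a run without sequence data would show how tightly the crown age was constrained beforehand.

The filter might also sort genes by rate, composition or function, confounding those properties with paralogy. That would matter chiefly if the results differed. Here there is no shift to misattribute, and concealing a large paralog effect would require a bias of similar size in the opposite direction. Such cancellation is unlikely, particularly with saturated alignments already excluded from both sets.

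Finally, some paralogs can pass Clan_Check. An ancient duplication followed by different losses in each order can leave every order intact while distorting the branches between them. These families would need to be common and consistently biased to move an estimate drawn from so many genes. Nothing here suggests that, although the retained set cannot be called paralog-free.

The justified conclusion is that removing the flagged families does not materially change the result under these models and calibrations. Both datasets support frogs plus salamanders, with caecilians as their sister, provided that topology was inferred and not fixed for dating. Both put the crown origin near the Carboniferous–Permian boundary. The two ages should be reported with their intervals, which may allow a modest shift. Because the datasets share genes and calibrations, their agreement shows robustness to this filter without independently confirming the absolute date.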